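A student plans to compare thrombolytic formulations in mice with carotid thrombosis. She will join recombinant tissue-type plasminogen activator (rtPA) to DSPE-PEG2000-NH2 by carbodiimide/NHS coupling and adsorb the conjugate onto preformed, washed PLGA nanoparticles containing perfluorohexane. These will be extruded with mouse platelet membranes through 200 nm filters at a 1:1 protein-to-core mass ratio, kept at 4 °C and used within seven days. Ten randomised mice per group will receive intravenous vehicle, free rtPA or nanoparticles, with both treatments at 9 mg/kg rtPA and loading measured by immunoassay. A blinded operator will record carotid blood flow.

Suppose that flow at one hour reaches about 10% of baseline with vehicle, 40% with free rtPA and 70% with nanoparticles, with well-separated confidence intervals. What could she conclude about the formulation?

Carbodiimide/NHS chemistry activates carboxyl groups on rtPA and joins them to the amine on the PEG lipid. It is not site-specific, so some enzyme molecules may be modified unfavourably, and others may be shielded by the particle or its membrane. An immunoassay measures recognisable protein, so 9 mg/kg on particles could carry less activity than 9 mg/kg of free enzyme.

Would that undermine the result? To explain the advantage away, the particle group would have to receive more active enzyme than the free group. Damage or obstruction pushes in the opposite direction and handicaps the particles. If they restore more flow despite any such loss, the advantage stands, and the benefit per unit of active enzyme would be, if anything, understated.

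She can therefore conclude that the formulation restores carotid flow at one hour better than the same mass dose of free rtPA in this mouse model. Flow reaches about 70% of baseline against 40%, a difference of 30 percentage points. Relative to vehicle, the gain is about 60 points against 30, or roughly double. Randomisation, blinded recording and well-separated confidence intervals make that a sound comparison.

The conclusion applies to the formulation as a whole. Platelet-mediated clot binding and longer circulation are plausible reasons for its performance, although these three groups do not separate their contributions. The result gives her good grounds to develop it further.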